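Someone mapping accessible DNA would naturally assume that the tagging enzyme needs the same temperature whatever the sample. However, raising it from 37 °C to 55 °C weakens the signal at gene starts in untreated nuclei and strengthens it in formaldehyde-fixed ones, possibly because crosslinks protect against heat. A standard setting reflects the material it was developed on, and can make other material seem worse than it is.

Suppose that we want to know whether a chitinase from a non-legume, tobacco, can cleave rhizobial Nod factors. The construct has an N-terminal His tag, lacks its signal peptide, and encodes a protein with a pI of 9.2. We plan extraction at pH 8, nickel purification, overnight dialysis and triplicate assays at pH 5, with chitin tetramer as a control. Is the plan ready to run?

These buffers were settled on for other proteins, just as 37 °C was for untreated nuclei. The tobacco enzyme, like the fixed sample, may perform best elsewhere. If so, we could mistake a poor choice of conditions for a difference between legumes and other plants. Tetramer would not warn us, because a basic chitinase can digest oligomers under this routine while its Nod factor activity goes undetected.

That is known for one enzyme, and can only be suspected for tobacco. The remedy is also less tidy than changing a temperature, since assay pH and instability near the pI are both plausible causes.

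The plan therefore needs another arm before it can support a negative. Extract cold at pH 7.5. Directly after elution, add an equal volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. Omit dialysis, and dilute the imidazole by adding fresh enzyme at 0.25 µg/mL to 60 µM Nod factor in pH 7.0 phosphate. Incubate for 12 hours at 37 °C beside an empty-vector preparation.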